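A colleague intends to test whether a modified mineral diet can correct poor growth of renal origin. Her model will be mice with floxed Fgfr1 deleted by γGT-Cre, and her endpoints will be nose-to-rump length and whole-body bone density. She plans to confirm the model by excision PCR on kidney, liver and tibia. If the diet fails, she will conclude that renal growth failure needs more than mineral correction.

That conclusion requires the growth deficit to be renal, which her panel cannot show. This cross gives an excision signal in spine, on scant evidence, while long bone tests negative. Curly tails and deformed vertebrae are common, and nobody knows why. She should run the PCR separately on spine from several Cre-positive flox/+ mice and Cre-negative controls, inspect every tail, and radiograph the cohort. A positive or malformed spine makes both endpoints potentially confounded, so a failed diet would say little about the kidney. The checks should come before the feeding study.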